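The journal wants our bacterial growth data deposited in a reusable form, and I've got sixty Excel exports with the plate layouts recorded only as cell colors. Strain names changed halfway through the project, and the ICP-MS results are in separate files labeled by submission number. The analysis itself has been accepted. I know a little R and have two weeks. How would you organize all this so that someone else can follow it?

I'd leave the originals untouched in a raw folder and write one R script that turns them into a few CSVs: growth readings (plate, well, time, OD), layouts (plate, well, strain ID, medium, treatment, replicate), strains (ID, old name, published name, genotype) and ICP-MS results (submission number, sample, element, value, unit). Add two handmade lookup sheets, one linking each filename to its plate, date and figure, and one linking ICP-MS samples to cultures.

For the colors, tidyxl can extract cell fills, which you then join to a color key. If there are only a handful of distinct layouts, typing them out is quicker and safer. Either way, plot each reconstructed plate and compare it with the original, since colors may have changed meaning.

Spend the first two days on the lookups, as those may need other people's notebooks. Get one file working with readxl and tidyr, then loop over the rest by the end of week one. In week two, regenerate a main figure from the CSVs alone and write a README covering columns, units, blank correction and exclusions. Flag excluded wells rather than deleting them.

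Have a colleague try it without your help, then deposit everything in Zenodo or the journal's preferred repository under an open license. Zenodo lets you reserve the DOI now for the manuscript.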